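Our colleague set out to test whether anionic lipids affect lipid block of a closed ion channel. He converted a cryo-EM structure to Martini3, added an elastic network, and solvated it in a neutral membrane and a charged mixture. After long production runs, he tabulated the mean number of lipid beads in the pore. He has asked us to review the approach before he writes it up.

The main omission is control of pore water. A cavity that dewets atomistically can stay flooded in this model, possibly because the network prevents rearrangement. His table could therefore describe an intermediate. A dry pore might admit far more lipid and show no membrane preference, and longer runs may never reach it.

Unless the closed pore is known to remain hydrated, he should pair each system with a dry counterpart. After deleting cavity water, he should apply V = ½k(R − r)² to water beads whose distance r from the cavity centre is below R, adjusting R and k to dry only the cavity. Both conditions need backbone restraints near 1 kJ/mol/nm² for alignment, and tens of microseconds of sampling, ideally across independent builds.

He should then tabulate water, headgroups and tails, giving one membrane comparison per condition. A few headgroups surrounded by water are insufficient evidence of block. Any claim about charge also needs the mixture's neutral lipid alone.

This advice rests on a single channel, so he should check against atomistic hydration where possible.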